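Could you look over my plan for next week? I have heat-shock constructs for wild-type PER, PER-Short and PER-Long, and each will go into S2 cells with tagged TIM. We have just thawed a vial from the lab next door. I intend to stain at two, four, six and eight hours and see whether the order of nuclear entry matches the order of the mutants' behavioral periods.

Test the borrowed cells first. Some sublines appear low in importin α1, making PER/TIM entry slow and incomplete enough to blur differences between alleles. Transfect wild-type PER and TIM with constitutive, full-length importin α1 or empty vector, adding samples at zero, one and three hours. If importin speeds or increases entry, run every allele both with and without a fixed dose, since excess could mask subtle defects. This bottleneck does not seem to set period in flies, so verify your ranking in pacemaker neurons before linking it to behavior.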